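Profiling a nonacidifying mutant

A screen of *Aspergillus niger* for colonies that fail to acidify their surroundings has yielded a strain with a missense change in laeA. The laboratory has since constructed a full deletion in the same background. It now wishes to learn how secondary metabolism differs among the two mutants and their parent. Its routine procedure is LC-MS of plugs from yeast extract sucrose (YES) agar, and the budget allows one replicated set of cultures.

Grow this set on Czapek yeast autolysate (CYA) agar. Although YES supports slightly more compounds, it lifts the LaeA requirement for asperrubrol, atromentin and JBIR86 by an unknown mechanism. The routine procedure would make these three look independent of the regulator, whereas CYA exposes their dependence at little cost in coverage.

Keep the plates dark at 25 °C for seven days. Extract three plugs from each in ethyl acetate, dichloromethane and methanol, evaporate the solvent, and take up the residue in methanol. Compare each mutant with the parent, recording peaks that fall, rise or newly appear.

Score the mutants separately, because a missense strain can retain a product, such as tensidol B, that a deletion loses. Verify changes by complementation, and repeat at controlled pH to test whether poor acidification explains them.

Every conclusion applies to the medium used, and compounds that no strain produces remain untested. Support for these conditions comes from a single lineage and agar incubation time, so check a leaner medium or another harvest day when an expected difference is absent.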